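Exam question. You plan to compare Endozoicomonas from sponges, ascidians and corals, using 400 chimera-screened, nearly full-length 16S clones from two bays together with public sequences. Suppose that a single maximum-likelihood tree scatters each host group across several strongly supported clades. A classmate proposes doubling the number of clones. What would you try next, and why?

Model answer. The tree treats all sequences as equivalent, although each samples just one member of a repeated gene family. If family members differ within genomes, the main branches may separate those members, and further sampling merely fills out the same branches.

Because Endozoicomonas can have divergent 16S paralogs, one host's symbiont could appear in several places. We might then wrongly reject host specificity.

I would add individual copies from complete genomes, identify recurring positions that distinguish copies within strains, and mark the resulting types on the tree. A split between one strain's copies cannot indicate different symbionts. Next I would type all clones and public sequences, expecting perhaps a third outside the commonest type, and realign each well-sampled type separately. Since methods may still dispute two-thirds of splits, I would accept only host clades common to likelihood, parsimony and Bayesian trees.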